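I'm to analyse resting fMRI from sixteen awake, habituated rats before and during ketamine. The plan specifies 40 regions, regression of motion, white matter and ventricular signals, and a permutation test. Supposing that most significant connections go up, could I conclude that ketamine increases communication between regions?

Every permutation would reuse the same cleaned signals. A p-value says nothing about decisions frozen before the shuffling, so it can overstate my certainty. I remember that eye-movement models can pass such a test, then fail when refitted from different random starting values.

My frozen decision is denoising, and I might mistake drug-related artefact for communication. In people on ketamine, tissue regressors and even good physiological recordings give mainly increases, yet removing independent component analysis (ICA) noise gives mainly decreases. Surviving artefact probably contributes. For rats, I can only suspect this.

So I'll run the analysis with and without ICA, keeping motion terms throughout. I'll also pad the tissue model with phase-randomised copies of the extra regressors. If that mimics ICA, I'll suspect nonspecific signal loss. I'll claim increased BOLD connectivity only where the pipelines agree.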